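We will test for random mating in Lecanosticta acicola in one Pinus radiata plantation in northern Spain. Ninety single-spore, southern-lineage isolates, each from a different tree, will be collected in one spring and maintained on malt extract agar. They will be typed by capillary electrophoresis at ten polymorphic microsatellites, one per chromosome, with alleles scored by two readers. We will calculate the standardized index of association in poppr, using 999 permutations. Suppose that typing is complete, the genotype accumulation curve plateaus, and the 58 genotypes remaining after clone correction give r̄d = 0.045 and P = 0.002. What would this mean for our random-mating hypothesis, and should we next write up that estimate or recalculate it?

Under random mating in a large population, the allele an isolate carries at one locus should tell you almost nothing about its alleles at unlinked loci, so r̄d should be near zero. Your 0.045 looks small, but P = 0.002 means that only about one of the 999 shuffled datasets matched or exceeded it. Before interpreting that, we should ask what else could create the association.

Repeated sampling of clones is the obvious candidate in a fungus that spreads by conidia. You have already reduced 90 isolates to 58 genotypes, though, and the plateau indicates that the markers distinguish genotypes adequately. Physical linkage can also preserve associations despite free mating, but your loci are on separate chromosomes. Mixed cultures, missing data and scoring mistakes are well covered by single-spore isolation, complete typing and two readers.

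Pooling distinct populations is the other serious candidate. Sampling one lineage in one plantation during one spring removes the obvious ways of doing that. A recent founding event, immigration or clonal relatives differing by a mutation could still contribute. Those would be real features of this population, however, so they limit what you can say about the cause without making the calculation wrong. Likewise, a population can reproduce sexually some of the time and still retain modest associations like this one.

Write up the estimate as it stands. Report r̄d = 0.045, P = 0.002 and 58 genotypes from 90 isolates as modest but significant multilocus disequilibrium, rejecting the random-mating expectation in this plantation. This is compatible with partly clonal reproduction and does not show that sex is absent. I am confident that no recalculation is needed.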